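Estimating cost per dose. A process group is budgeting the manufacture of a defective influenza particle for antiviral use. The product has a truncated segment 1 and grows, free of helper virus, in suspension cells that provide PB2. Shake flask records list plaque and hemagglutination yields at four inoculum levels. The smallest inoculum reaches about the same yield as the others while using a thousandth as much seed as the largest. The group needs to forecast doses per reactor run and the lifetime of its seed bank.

A cost forecast must count doses of demonstrated activity. Dividing plaque yield by a fixed dose assumes that the active fraction is constant, but cells providing PB2 make the truncated segment dispensable. Small inocula reduce co-infection and probably let particles without it multiply. The apparently cheapest process may then suppress virus over tenfold less effectively.

Compare multiplicities from 0.1 to 0.0001 in tenfold steps, each harvested at peak plaque titer. For released particles, calculate R = deletion-junction copies ÷ mean copies of segments 5 and 8, using replicated RT-qPCR. Falling R with concordant references suggests segment loss. Screen all segments for additional deletions by RT-PCR.

Next, test dilutions of each harvest in non-complementing cells at a challenge multiplicity of 0.01, reading plaques on non-complementing cells. Find the volume that achieves a fixed suppression target. Relative doses per run equal harvest volume divided by that volume, and costs should be compared on this basis. The supporting evidence comes from a single construct and cell line, so repeat the measurements at reactor scale.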